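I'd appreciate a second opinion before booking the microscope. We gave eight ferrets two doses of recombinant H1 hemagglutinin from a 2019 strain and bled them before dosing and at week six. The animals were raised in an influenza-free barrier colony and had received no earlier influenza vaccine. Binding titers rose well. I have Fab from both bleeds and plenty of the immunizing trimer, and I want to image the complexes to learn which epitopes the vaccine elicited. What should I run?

Your immunizing trimer is the only antigen you need. Older strains become useful when subjects carry memory from a related infection or vaccine, because recalled Fabs may hold the priming strain yet slip off the vaccine protein. Your ferrets came from an influenza-free colony, and both doses contained the same protein. They have no earlier strain to prefer, so proceed with the standard experiment.

For each animal and bleed, incubate about 500 µg of Fab/Fc digest with 10 µg of trimer at room temperature for 16–20 hours. Isolate the complexes by size exclusion and stain them straight away at about 20 µg/mL, keeping the timing consistent. Aim for 100,000–400,000 particles per sample, read occupancy from side views, and use three-dimensional classification to distinguish close epitopes.

The first bleed serves as your negative control, and sites that appear at week six are your vaccine-elicited epitopes. Particle counts depend on affinity as well as abundance, so keep them distinct from your titers. Scarce or weak antibodies can still go unseen, so call empty sites undetected.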